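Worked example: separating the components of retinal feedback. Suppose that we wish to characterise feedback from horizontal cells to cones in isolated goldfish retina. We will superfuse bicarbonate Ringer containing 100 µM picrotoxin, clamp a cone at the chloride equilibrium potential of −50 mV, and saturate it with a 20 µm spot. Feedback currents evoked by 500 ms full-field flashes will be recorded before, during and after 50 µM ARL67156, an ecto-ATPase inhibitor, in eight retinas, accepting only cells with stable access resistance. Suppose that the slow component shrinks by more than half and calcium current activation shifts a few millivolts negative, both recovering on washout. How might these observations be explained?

I'll start with ATP leaving horizontal cell dendrites, plausibly through pannexin channels, while those cells are depolarised in darkness. In the cleft, ecto-ATPases hydrolyse it, yielding protons and phosphate buffer that keep the space relatively acidic. Protons inhibit cone calcium channels and shift their activation positive. A full-field flash hyperpolarises the horizontal cells, ATP release falls, the cleft slowly alkalinises, and I record extra inward calcium current. Blocking hydrolysis should remove some standing acidification, shifting activation negative and leaving less for the flash to relieve. Both observations fit.

Where does the unhydrolysed ATP go? It could open P2X channels on the cone. However, a steady cation current would mostly alter holding current and leak, and would not readily shift leak-subtracted calcium activation. To cancel half the slow response, it would need to be substantial and flash-modulated with matching kinetics, and I would still need another explanation for the shift. I think that is unlikely, and the recorded holding currents should show any large conductance.

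Less hydrolysis also means less downstream adenosine, which can modulate cone calcium channels. That could contribute to a change in current amplitude, but it explains a gating shift coupled to subsecond feedback less naturally than protons do. At the final measurement, clamping at the chloride equilibrium potential minimises chloride currents, picrotoxin blocks ionotropic GABA input, and the spot saturates the cone's own light response. Stable access and recovery on washout argue against voltage error and rundown.

I would explain the results as evidence that much of the slow feedback component depends on extracellular ATP hydrolysis, most likely through control of cleft pH. ARL67156 alkalinises the cleft, producing the negative shift and reducing the range available for light-driven feedback. Any fast component that remains is consistent with a separate, probably ephaptic, mechanism, while residual slow current may reflect incomplete enzyme inhibition or another proton source.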